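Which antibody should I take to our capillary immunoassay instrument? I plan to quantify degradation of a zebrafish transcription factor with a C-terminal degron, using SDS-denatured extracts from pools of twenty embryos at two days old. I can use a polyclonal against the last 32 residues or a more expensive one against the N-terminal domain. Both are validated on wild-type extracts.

That validation covers the unmodified target, and you are modifying one of the two recognition sites. Sensitivity to one form is no help if another doesn't react. A very sensitive metal stain can miss silver that mass spectrometry finds in brain tissue, probably because the silver is in the wrong chemical form. Your tail antibody might similarly overlook the fusion, so that surviving protein is scored as degraded.

Take the N-terminal one. On denaturing blots, tagging can wipe out a tail serum's signal with every residue retained, probably by occupying the free terminus. I'd suspect the same risk in capillaries. Run wild-type, untreated tagged and treated tagged extracts, and require an appropriately shifted peak in the untreated tagged sample before interpreting any loss. Switch to the cheaper antibody only if it detects that peak too.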